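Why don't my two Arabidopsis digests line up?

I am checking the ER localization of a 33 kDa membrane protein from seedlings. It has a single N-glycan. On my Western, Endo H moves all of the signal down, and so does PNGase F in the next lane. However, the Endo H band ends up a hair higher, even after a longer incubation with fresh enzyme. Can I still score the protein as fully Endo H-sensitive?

This pattern can arise because the enzymes cut at different places. Endo H leaves one GlcNAc attached, whereas PNGase F takes everything off. That 203 Da sounds negligible, but it can visibly slow a membrane protein this small, so your result fits full sensitivity.

Keep the digests adjacent on repeat blots. A consistent gap indicates that your gel distinguishes the one-sugar product from the sugar-free product, which not every gel will do. PNGase F also converts the attachment asparagine to aspartate, so the sugar may not account for the entire gap.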